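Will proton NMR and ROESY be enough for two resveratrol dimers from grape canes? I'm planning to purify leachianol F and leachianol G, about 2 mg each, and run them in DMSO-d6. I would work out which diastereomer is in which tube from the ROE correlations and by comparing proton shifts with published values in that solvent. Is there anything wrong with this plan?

Your plan is sound. The resveratrol dimers that resist proton-based assignment in DMSO-d6 are the acyclic 8-O-4′ ones with a hydroxy or alkoxy group at C-7′. Their threo and erythro forms both show couplings of about 6–7 Hz and can share the same ROE correlations, so they are assigned by comparing carbon shifts within a pair.

Leachianols F and G are cyclized dimers and do not have that open ether linkage. Their proton shifts and ROE correlations differ clearly in DMSO-d6, which gives you just the evidence you intend to use.

Reference both spectra to the residual solvent signal and trace the aliphatic protons, using COSY if necessary. Record the two ROESY spectra with the same settings, and compare the contacts involving the ring and side-chain methine protons. As always, be careful with cross-peaks between directly coupled protons, which can contain TOCSY contributions. Then match each set of shifts to the published DMSO-d6 data and label the tubes from the proton and ROE evidence.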